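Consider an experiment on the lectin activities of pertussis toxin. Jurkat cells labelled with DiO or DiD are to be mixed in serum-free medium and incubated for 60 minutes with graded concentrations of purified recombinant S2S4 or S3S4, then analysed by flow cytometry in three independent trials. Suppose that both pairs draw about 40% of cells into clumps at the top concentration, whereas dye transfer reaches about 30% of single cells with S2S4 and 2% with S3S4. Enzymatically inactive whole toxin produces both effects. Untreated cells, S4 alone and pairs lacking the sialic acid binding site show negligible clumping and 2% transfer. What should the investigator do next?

The obvious reading is that both pairs agglutinate Jurkat cells, but only S2S4 drives membrane transfer, since the 2% seen with S3S4 is background.

A negative result with a recombinant protein could simply mean that it is misfolded or poorly assembled. Here, however, S3S4 clumps cells as well as S2S4 does at the very concentration where it fails to transfer dye. That clumping needs the sialic acid binding site and is not produced by S4 alone, so it reflects a working lectin that can bridge cells. A defective preparation is therefore a poor explanation for the difference.

The reading holds: agglutination alone is insufficient for transfer, which requires some property supplied by S2. The investigator should now look for that property, with different receptor preferences as the leading candidate. She can compare the pairs on a glycan array and identify the Jurkat glycoproteins that each pulls down. She can then exchange binding-site regions between S2 and S3 and test whether transfer follows the S2 binding pattern, using clumping to confirm that each chimera is active.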